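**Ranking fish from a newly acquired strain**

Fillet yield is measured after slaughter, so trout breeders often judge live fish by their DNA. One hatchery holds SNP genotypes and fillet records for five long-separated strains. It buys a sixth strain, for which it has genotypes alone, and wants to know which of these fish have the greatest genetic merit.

Rank them on u from genomic BLUP, y = μ + u + e, with genomic relationships spanning all strains and only the intercept fixed. Correcting for structure can disorder fish even within the new strain. A fixed strain effect usually sacrifices some accuracy, probably by absorbing informative strain differences, while unshrunk principal component slopes occasionally sacrifice much more.

Random cross-validation masks this by keeping every strain in training. Since published findings disagree, exclude each recorded strain in turn, measure the prediction–phenotype correlation within it, and accept corrections only when they help consistently.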